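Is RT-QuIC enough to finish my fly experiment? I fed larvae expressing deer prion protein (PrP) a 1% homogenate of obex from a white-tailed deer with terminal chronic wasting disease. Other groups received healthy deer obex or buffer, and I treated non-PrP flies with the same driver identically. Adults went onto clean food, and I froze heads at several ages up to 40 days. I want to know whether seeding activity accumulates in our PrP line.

**Best answer:** Your inoculum is obex, which is brain tissue, and at that concentration from a terminal case it should be rich in prions. RT-QuIC on fly heads is appropriate.

The readout becomes misleading when larvae receive blood or blood fractions. Those flies can lose climbing ability and die early with no detectable seeding, so they must be judged by phenotype against matched controls. Extremely dilute brain can also fall below the seeding limit while still harming flies. Neither describes your material, so proceed as planned.

1. Homogenise equal numbers of heads in equal volumes for each genotype, treatment and age. Keep pools from separate vials apart, because these are your biological replicates.
2. Prepare all pools by your established procedure and run replicate wells at the same dilutions. Put a known positive seed and unseeded reactions on every plate.
3. Fix the fluorescence threshold, run length and required number of positive wells before looking at the results.
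4. Check that flies given buffer or healthy obex remain negative by that rule. If they do not, investigate contamination or spontaneous conversion of the substrate and rerun.
5. Examine the non-PrP flies given infected obex. They cannot propagate deer prions, so they show how much signal leftover inoculum could contribute.
6. Compare the proportion of positive wells and the time to threshold across ages. If you need an estimate of the amount of seed, use endpoint dilution.

Seeding that rises with age in exposed PrP flies, while the controls stay negative, supports accumulation in your line. Negative young flies are compatible with that conclusion, because seed takes time to build up. You do not need to raise another cohort for climbing or survival to answer this question, since the heads in your freezer are the right material.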